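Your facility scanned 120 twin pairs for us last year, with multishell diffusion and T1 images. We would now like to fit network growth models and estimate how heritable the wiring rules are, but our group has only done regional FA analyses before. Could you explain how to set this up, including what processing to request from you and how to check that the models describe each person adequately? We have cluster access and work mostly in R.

I would build one connectome per person, fit a two-parameter growth model (distance penalty and preference for shared neighbours), then run twin models on those parameters.

- Ask us for denoising, motion and distortion correction, multi-tissue spherical deconvolution and anatomically constrained tractography, with about 10 million streamlines and SIFT2 weights. Request matrices of 100 to 200 cortical regions, coordinates and motion summaries.
- Binarise everyone at the same density, around 10%, and check 5% and 15% too.
- Fit the matching model against a distance-only baseline using the Brain Connectivity Toolbox (MATLAB, or bctpy in Python). Start with 10,000 simulations per person and average the parameters of the best 1%. Pilot ten people first.
- Check adequacy by simulating 100 fresh networks per person and comparing degree, clustering, betweenness and edge length distributions. Energy (the largest Kolmogorov-Smirnov statistic) around 0.1 to 0.15 is typical of good fits, but mainly reflects short-range structure, so long edges and hubs can still be misplaced. Also check the regional degree correlation and the fraction of real edges recovered below 30, from 30 to 90 and above 90 mm, using agreement between unrelated participants as a benchmark. If long edges are missed, as is likely, limit your heritability claims to local wiring.
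- Estimate heritability with ACE models in R using OpenMx or umx, adjusting for age, sex, brain volume and motion.

Before the twin analysis, confirm that you can recover known parameters from simulated networks, since fitting noise lowers heritability. Expect wide confidence intervals with 120 pairs. If you need to separate genes from shared environment, consider adding the Human Connectome Project twins.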